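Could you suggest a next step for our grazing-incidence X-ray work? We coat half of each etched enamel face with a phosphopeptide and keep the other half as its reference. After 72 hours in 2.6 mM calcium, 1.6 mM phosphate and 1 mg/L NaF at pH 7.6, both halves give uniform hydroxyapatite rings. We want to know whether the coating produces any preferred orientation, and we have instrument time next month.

Most people would collect longer scans, but better counting cannot reveal alignment that never developed. Your bath is strongly supersaturated and is probably precipitating randomly oriented mineral onto both halves, despite the fluoride. Even a good template can fail there.

Prepare fresh specimens and give them about six days in artificial saliva at 37 °C, exchanging it daily. Check that the reference halves stay nearly bare, since the best conditions may vary between peptides. Then remeasure orientation and confirm in cross-section that the new crystals continue from the enamel before judging the coating.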